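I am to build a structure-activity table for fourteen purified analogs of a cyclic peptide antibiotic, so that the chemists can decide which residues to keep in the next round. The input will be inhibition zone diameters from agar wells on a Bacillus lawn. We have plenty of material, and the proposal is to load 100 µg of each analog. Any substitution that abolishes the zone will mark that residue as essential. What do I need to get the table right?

Every "essential" residue would rest on one heavily loaded well. At least one cyclic peptide inhibits a bacterium at a low dose yet gives no zone at ten times its best dose. Nobody knows why, or how common this is, so I must check our compounds. I will test dilutions of each stock at 0.05, 0.5, 5, 50 and 100 µg per well, at constant volume. Wherever zones decline, I will add doses to find both ends of the active range. Only analogs blank throughout will enter the table as inactive in this assay.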